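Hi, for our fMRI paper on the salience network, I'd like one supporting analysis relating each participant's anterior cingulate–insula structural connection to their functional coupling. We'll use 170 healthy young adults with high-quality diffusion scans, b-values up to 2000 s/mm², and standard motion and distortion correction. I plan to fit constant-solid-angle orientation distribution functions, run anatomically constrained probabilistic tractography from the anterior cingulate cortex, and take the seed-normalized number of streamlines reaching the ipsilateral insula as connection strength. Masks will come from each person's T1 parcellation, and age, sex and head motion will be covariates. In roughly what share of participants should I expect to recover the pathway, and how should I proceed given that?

My first inclination is to expect recovery in nearly everyone, since these regions are strongly coupled and tracing in monkeys supports a direct connection. But that requires the axons to form a route that tractography can follow, and the streamline count to reflect the size of that route.

I am not much worried about scan quality, motion or mask placement, given the corrections, covariates and individual parcellations. The geometry troubles me more. A streamline leaving the anterior cingulate must escape the cingulum, cross callosal and corona radiata fibers, and turn into the thin white matter beneath the insula. At each crossing, the connection I want is probably a minor component. Constant-solid-angle functions at b-values up to 2000 can blur that component into its larger neighbors, sending streamlines along the dominant bundles. Anatomical constraints reject implausible endings but cannot supply a missing orientation.

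A person with a perfectly normal connection could therefore score zero. More seeds would produce occasional hits, but these might be false routes, and seed normalization would not fix that. Differences between people could mostly reflect the crossing bundles.

I would expect convincing recovery in only a minority, perhaps a quarter, though that is a guess from the anatomy and depends heavily on seeding and thresholds. With all 170 participants I could detect a correlation of about 0.21 at 80% power. With roughly 40, I would need about 0.43, in a sample selected for easy tracking. Keeping the zeros would instead treat tracking failure as weak connectivity.

The risk of an uninterpretable measure is too high for me to run this as planned. I would first pilot about 20 participants using constrained spherical deconvolution, blind to functional coupling, and require an anatomically consistent route with stable counts across repeated tracking runs. I would extend it to the cohort only if nearly all pass, and otherwise drop this supporting analysis.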